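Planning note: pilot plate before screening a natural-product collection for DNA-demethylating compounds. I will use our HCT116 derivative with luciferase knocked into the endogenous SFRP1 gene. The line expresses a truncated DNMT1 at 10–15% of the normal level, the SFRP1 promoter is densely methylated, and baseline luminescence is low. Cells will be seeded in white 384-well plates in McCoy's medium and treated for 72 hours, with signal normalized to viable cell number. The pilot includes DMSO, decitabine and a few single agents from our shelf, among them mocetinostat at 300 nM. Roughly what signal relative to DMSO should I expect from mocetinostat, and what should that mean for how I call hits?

Mocetinostat inhibits class I histone deacetylases and does not directly demethylate DNA. In ordinary HCT116 cells, densely methylated genes such as SFRP1 generally respond poorly to HDAC inhibition alone, which would suggest a signal close to DMSO. That prediction, however, assumes your promoter is as firmly silenced as it is in the parental line.

Your cells have only 10–15% of normal DNMT1, in truncated form. Partial DNMT inhibition and HDAC inhibition are strongly synergistic, and your genotype may already supply the first half of that combination. Imperfect maintenance can leave gaps on individual alleles while average methylation stays high, and DNMT1 also helps recruit repressive complexes. The promoter could thus be held off mainly by deacetylation, so neither dense methylation nor a low baseline shows that it will resist mocetinostat. The same sensitization that helps you detect weak demethylators could let it switch on with no further loss of methylation.

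Insufficient exposure is unlikely to prevent this, since 300 nM for 72 hours is around the range where mocetinostat acts in cells. Growth inhibition could lower raw luminescence, but your viability normalization largely handles that unless few cells survive. A low baseline also means that modest transcription gives a large fold change.

I would therefore expect a clear increase, plausibly around tenfold or more, although the size is a guess that your pilot will replace. It could even rival decitabine, which needs successive rounds of replication to act. Raising the hit threshold above mocetinostat would be a poor remedy, because you would discard weak demethylators while keeping strong HDAC inhibitors, which do occur among natural products.

There is a substantial risk that luminescence alone will misidentify chromatin-active compounds as demethylators. Call primary hits against DMSO variability as SFRP1 reactivators, treating mocetinostat as a probable positive for that broader activity. Reserve the term demethylating for those that reduce promoter methylation by bisulfite sequencing.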